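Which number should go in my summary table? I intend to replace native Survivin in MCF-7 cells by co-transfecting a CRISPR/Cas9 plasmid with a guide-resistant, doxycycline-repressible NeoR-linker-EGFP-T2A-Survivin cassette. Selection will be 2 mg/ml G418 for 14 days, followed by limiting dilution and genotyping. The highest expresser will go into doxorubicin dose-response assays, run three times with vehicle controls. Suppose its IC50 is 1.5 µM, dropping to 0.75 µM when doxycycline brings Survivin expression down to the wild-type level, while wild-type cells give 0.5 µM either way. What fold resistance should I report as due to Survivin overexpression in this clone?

Your numbers offer two comparisons. The clone is threefold more resistant than wild-type cells, but it has also been through editing, G418 selection and single-cell cloning, any of which could shift doxorubicin sensitivity. Indeed, with Survivin back at the wild-type level, it remains 1.5-fold more resistant. Comparing the clone with and without doxycycline holds that history constant, so it is the comparison that isolates overexpression.

I did consider whether incomplete T2A separation could leave Survivin attached to NeoR-EGFP and alter its behaviour. To change your interpretation, the fusion would have to be a substantial share of the protein or have a strong effect of its own. T2A generally works efficiently in human cells, so free Survivin should dominate, and nothing here suggests otherwise. The blot you use to match expression would also show a fusion at roughly 75 kDa, well clear of free Survivin at about 16.5 kDa.

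Doxycycline could also affect the IC50 independently of Survivin, either directly or by lowering the co-expressed marker. It would need to halve the IC50 to explain your result, yet it leaves wild-type cells at 0.5 µM. Neither EGFP nor the neomycin phosphotransferase is expected to protect against doxorubicin, so with G418 left out of the assay as usual, this is an unlikely explanation.

Report twofold resistance due to Survivin overexpression in this clone, calculated as 1.5 µM divided by 0.75 µM. In a footnote, you can give the total threefold difference from wild-type cells and explain that the remaining 1.5-fold persists at normal Survivin levels and is not attributable to overexpression.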